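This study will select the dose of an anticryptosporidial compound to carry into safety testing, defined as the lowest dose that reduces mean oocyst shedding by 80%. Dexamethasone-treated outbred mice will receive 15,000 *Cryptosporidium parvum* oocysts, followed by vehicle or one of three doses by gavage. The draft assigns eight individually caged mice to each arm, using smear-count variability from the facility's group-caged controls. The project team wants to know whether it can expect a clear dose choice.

**Expected performance.** The draft is unlikely to support a clear choice. Each percentage reduction depends on the vehicle mean, and isolation lowers counts in this model several-fold to tens of times. About a third or more of singly caged controls will probably have no detectable oocysts. The reason is unknown. With so little to reduce, adequate and inadequate doses may be indistinguishable, and planning figures from grouped mice will not apply. The study will therefore proceed as follows.

1. **Housing.** Mice will live four per cage throughout, with 16 mg/l dexamethasone 21-phosphate disodium in the drinking water from arrival. Nearly all controls should shed, although amounts will vary widely.

2. **Sample size.** The number of independent animals needed will be calculated from grouped controls and multiplied by 1 + (m − 1)ρ, where m is four and ρ is the within-cage correlation. If eight were needed and ρ were 0.3, the result would be 15.2, rounded up to four cages per arm.

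3. **Allocation.** Whole cages will be randomized to vehicle or a dose, with several in every arm.

4. **Sampling.** Pellets will be collected directly from each marked mouse on the same scheduled days through peak shedding. Slides will be read blind, and each animal's counts, including zeros, will be averaged.

5. **Estimation.** Mouse averages will be combined into cage means. Reduction will be calculated as 1 − (treated mean/vehicle mean), with confidence intervals based on cages as the units.

6. **Later housing changes.** Any move to individual cages will first require six to eight single infected controls run beside at least three control cages, randomized from one shipment, given one oocyst batch and counted blind. Borderline shedding will mean keeping groups and repeating the check.

**Decision.** Provided the controls shed enough to resolve an 80% reduction, the lowest dose meeting that target in the cage-level analysis will advance.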